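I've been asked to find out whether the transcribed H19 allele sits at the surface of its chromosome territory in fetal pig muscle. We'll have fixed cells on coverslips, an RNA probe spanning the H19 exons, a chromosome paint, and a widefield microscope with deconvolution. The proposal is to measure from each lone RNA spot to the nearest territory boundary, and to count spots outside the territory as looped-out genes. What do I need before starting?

Above all, I need a marker that is really at the gene. With this kind of probe in this tissue, about three quarters of lone H19 spots lie away from both loci, sometimes by upwards of 2 µm. I could score a gene as looped out while both copies sit inside their territories. Deconvolution will only sharpen a spot in the wrong place, and choosing the nearest territory is no rescue, since that chromosome need not be the source.

I'll add a DNA probe for the locus and try an intron-only RNA probe, which will have to pass this sequential RNA–DNA FISH check.

1. I'll run the candidate alongside IGF2, which stays at its locus in this tissue. A control coverslip gets 200 µg/ml RNase for 1 h at 37 °C before hybridization.
2. I'll hybridize the biotinylated probe to RNA in permeabilized, undenatured, 3D-preserved cells, then stabilize the signal with streptavidin–peroxidase and tyramide.
3. I'll permeabilize again with 0.25% Triton X-100 in cytoskeleton buffer, for 3 min at most.
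4. I'll denature the cells with the differently coloured DNA probe at 75 °C for 8 min and hybridize overnight at 37 °C.
5. I'll image 50–100 nuclei and measure from each RNA centre to the nearest allele centre in three dimensions. A 1 µm cutoff should be workable, provided our axial resolution supports it.
6. I'll accept the probe only if its spots vanish with RNase and adjoin an allele about as often as the IGF2 spots do.

If it fails, paternal IGF2 RNA might serve to tag the other copy of the region, leaving the untagged one as presumably maternal. I would need imprinting to be established in our material first.

With a validated tag, I'll measure from the chosen allele's DNA signal to the territory boundary. Without one, I'll report where the H19 RNA lies and make no claim about looping.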